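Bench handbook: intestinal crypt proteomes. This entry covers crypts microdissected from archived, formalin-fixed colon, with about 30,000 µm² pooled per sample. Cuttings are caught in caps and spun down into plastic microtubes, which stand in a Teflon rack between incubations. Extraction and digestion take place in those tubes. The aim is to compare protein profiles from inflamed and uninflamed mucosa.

1. Confirm what the liquid touches. Dodecyl maltoside (DDM) can reduce identifications in droplets hanging directly from Teflon, where plain 25 mM TEAB is preferred. Here the sample touches only the tube, so the rack is irrelevant.
2. Add the standard DDM-containing buffer, because plastic walls otherwise take up scarce protein.
3. Heat and digest as usual in the same tube, since transfers add losses.
4. Check recovery on spare crypts against a blank before each project, because detergent effects are not consistent from one laboratory to another.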